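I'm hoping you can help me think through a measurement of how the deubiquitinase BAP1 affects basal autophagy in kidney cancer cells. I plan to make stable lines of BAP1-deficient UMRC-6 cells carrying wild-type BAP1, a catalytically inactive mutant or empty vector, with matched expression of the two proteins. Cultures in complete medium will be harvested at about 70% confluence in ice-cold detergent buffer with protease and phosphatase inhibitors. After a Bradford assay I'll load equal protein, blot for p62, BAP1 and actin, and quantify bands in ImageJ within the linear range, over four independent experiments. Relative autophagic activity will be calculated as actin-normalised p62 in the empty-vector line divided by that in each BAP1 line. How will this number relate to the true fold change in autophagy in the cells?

It will give you the inverse fold change in soluble p62 abundance, which has no fixed relationship to the fold change in autophagy. It could overstate the change, understate it or point the wrong way.

At steady state, p62 abundance equals its synthesis rate divided by its degradation rate constant. Your ratio is therefore the fold change in that rate constant divided by the fold change in synthesis. It tracks autophagy only if synthesis is equal between lines and autophagy accounts for nearly all p62 removal.

Equal synthesis is not a safe assumption here. BAP1 removes ubiquitin from histone H2A and alters the expression of many genes, including those involved in redox and metabolic stress. The p62 gene, SQSTM1, responds readily to such stress through NRF2 and ATF4, and your stable lines will have had ample time to adjust. If BAP1 halved p62 synthesis without touching autophagy, you would calculate a twofold activation. If it doubled both synthesis and autophagic clearance, you would calculate no change. Whether it actually alters synthesis in your cells has to be measured.

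The inactive mutant cannot settle this, because effects on transcription and on autophagy could both require catalytic activity. Careful loading and linear quantification make the abundance measurement accurate, but do not separate production from removal.

Measure flux by treating each line with vehicle or a saturating dose of bafilomycin A1, typically about 100 nM for 2 to 4 hours, and comparing how much LC3-II accumulates. Support that with a ratiometric reporter such as mCherry-GFP-LC3. For p62 itself, measure SQSTM1 mRNA and, if you need a turnover rate, run a pulse-chase with and without lysosomal inhibition. Report the present blots as relative p62 levels, and base the autophagy claim on the flux measurements.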